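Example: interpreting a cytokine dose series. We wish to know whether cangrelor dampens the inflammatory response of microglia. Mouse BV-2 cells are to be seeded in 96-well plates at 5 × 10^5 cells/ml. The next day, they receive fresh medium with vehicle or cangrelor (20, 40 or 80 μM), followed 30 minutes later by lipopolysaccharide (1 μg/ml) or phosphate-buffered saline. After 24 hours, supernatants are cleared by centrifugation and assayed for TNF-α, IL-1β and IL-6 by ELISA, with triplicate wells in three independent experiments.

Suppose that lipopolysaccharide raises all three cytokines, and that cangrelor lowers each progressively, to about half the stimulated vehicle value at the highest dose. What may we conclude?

My first thought is that fewer healthy cells would also release less cytokine, and centrifuging the supernatants would hide the debris. To explain the whole result, though, cangrelor would have to remove or disable roughly half the secreting population. It is a highly charged nucleotide analogue that enters cells poorly, so I wouldn't expect that much toxicity at 80 μM. Substantial lysis would also tend to spill IL-1β precursor, which many ELISAs partly detect. Neither point excludes damage, but both make it the less likely explanation, and a parallel live-cell count with lipopolysaccharide present would check it.

Could the accompanying materials do it? Cangrelor's sodium salt is water-soluble and adds only about 0.3 mM sodium at the top dose, which is negligible in medium. The medium change, plastic and vehicle are shared across groups, and there is no evident reason for the drug to interfere with three separate ELISAs.

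I take its other pharmacology more seriously. These doses far exceed the nanomolar concentrations that block P2Y12, and cangrelor can also act at P2Y13 and has been used to block GPR17. That limits which receptor I can credit, while leaving the suppression itself intact.

I would conclude that cangrelor pretreatment dose-dependently dampens lipopolysaccharide-induced release of TNF-α, IL-1β and IL-6 from BV-2 cells, by about half at 80 μM. An anti-inflammatory effect is the likeliest reading, with viability worth confirming alongside it. The experiment does not identify the receptor or establish the same effect in primary microglia or the brain.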